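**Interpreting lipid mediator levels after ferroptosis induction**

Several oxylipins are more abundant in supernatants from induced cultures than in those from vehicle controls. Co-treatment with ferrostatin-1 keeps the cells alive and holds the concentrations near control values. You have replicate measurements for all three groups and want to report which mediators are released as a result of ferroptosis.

**Possible causes:** Ferroptotic release is one explanation, but two effects can mimic it. Ferrostatin-1 can depress ordinary prostaglandin production, hiding an increase that persists. Also, healthy cells consume oxylipins supplied by the medium, so dying cultures leave more behind.

**Action:**

1. Run vehicle (V), inducer (I), ferrostatin-1 alone (F), both compounds (IF), and cell-free medium (M) together. Match serum and incubation time, and record cell numbers and death.
2. Confirm that F is quantifiable and compare it with V. If suppression is negligible, read the rescue as usual.
3. Compare I/V with IF/F using the interaction term of a two-way ANOVA on log concentrations. Report absolute values and confidence intervals. IF/F near one and clearly below I/V indicates blockade beyond the basal effect. Similar ratios are inconclusive.
4. Call a mediator released only if I exceeds both V and M.

**If you cannot repeat the experiment:** Say that levels rose with induction and remained at control values with co-treatment, and that neither basal suppression nor lost consumption was excluded.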